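It is easy to misread a change in neuronal firing under S0859 as proof that bicarbonate transporters matter. This transporter blocker can also disable inhibitory GABA-A receptors, at least in culture, which could change firing by itself.

Sleep researchers face similar trouble with ivermectin. It silences neurons carrying an engineered channel, but high doses promote waking without that channel. With either drug, comparing treated and untreated samples cannot say which action produced the difference.

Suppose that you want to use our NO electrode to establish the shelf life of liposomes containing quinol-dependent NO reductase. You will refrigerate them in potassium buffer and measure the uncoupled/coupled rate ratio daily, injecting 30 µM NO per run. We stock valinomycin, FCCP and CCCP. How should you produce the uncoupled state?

You too will be reading one process through a compound that may affect two. The gradient is your intended target, as the transporters and channel were theirs, while the reductase is exposed alongside it. Valinomycin slows one reductase of this type by roughly 30%, and may slow yours too. That lowers the ratio, so you could discard usable vesicles days early.

We recommend booking a preliminary session with detergent-solubilised enzyme, which cannot sustain a gradient. Using your own donor and working doses, divide the rate with each ionophore by that with solvent. Choose a protonophore scoring near 1, trying 10 µM CCCP first, and add it alone to a fresh aliquot daily. Compare separate traces at one fixed NO level within 5–10 µM, as early slopes at high NO can understate uncoupled activity especially.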